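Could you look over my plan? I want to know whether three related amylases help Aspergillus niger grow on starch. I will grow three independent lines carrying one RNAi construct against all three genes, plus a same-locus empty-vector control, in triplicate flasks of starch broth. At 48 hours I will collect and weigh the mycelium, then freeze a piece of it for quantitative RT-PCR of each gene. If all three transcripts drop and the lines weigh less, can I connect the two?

Yes, your design supports that reading. A culture screen becomes misleading when knockdown is checked in one setting and the phenotype is scored in another. In Botrytis cinerea, for instance, a construct that silences five xylanase genes in tomato-extract culture leaves two of them above wild-type expression in tomato leaves. Your RNA will come from the very mycelium you weigh, so medium and age are identical, and the screen already describes the material you are scoring.

Use primers outside the construct's fragments and stable reference genes. For each amylase, subtract the mean reference quantification cycle (Cq) from the target Cq to get ΔCq, then subtract the control's ΔCq to get ΔΔCq. With amplification efficiencies near 100%, relative expression is 2^(−ΔΔCq). Report the three genes individually, as you intend.

If all three are suppressed and the independent lines agree on lower biomass, conclude that reducing these amylases limits growth in starch broth at 48 hours. Go ahead with the single harvest you have planned.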